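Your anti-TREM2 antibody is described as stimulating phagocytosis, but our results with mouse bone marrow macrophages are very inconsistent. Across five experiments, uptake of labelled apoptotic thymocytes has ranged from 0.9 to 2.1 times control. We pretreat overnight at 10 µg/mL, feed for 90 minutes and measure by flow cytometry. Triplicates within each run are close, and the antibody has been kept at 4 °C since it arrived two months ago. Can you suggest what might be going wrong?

Tight triplicates point to differences between preparations, most likely the thymocytes. Standardise their induction (try 1 µM dexamethasone for 4 to 6 hours), check annexin V and viability each time, and feed a fixed ratio, around 5:1.

Next, suspect the macrophages, since TREM2 varies with culture conditions. Keep harvest day, density, M-CSF and serum lot constant, and stain for surface TREM2. If your weakest effects came with the highest control uptake, the assay is probably saturating, so feed for 30 to 45 minutes.

Overnight treatment may also downregulate the receptor. Compare it with a one-hour pretreatment, testing two macrophage preparations against one thymocyte batch, with isotype and cytochalasin D controls.

Two months at 4 °C is usually fine, but try a fresh vial if the variation persists.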